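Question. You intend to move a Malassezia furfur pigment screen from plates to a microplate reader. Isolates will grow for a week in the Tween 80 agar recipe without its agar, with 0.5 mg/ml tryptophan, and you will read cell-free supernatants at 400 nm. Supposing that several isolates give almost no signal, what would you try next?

Model answer. Light scattering by clumped yeast can be dismissed, since the samples contain no cells.

The assay does, however, rely on a stripped-down liquid to sustain metabolism, and poorly supplied cells can seem unresponsive. Retinal cells in plain buffer show no nitric oxide response to red light, whereas adding pyruvate reveals one.

The broth may be hiding pigment capacity in the same way, so that good producers would be rejected. This is unconfirmed in liquid, but the parent agar underrates some strains at this dose, possibly because it lacks added sulfur.

I would therefore change the base. Pigmentation is favoured by separate carbon and by sulfate or sulfide, but not by cysteine or methionine. Regrow the isolates in peptone-free mDixon, and divide blank-corrected supernatant OD400 by culture OD600. Retest any that remain low in glucose, salts and lipid broth containing sulfate. A rise would implicate the original medium.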